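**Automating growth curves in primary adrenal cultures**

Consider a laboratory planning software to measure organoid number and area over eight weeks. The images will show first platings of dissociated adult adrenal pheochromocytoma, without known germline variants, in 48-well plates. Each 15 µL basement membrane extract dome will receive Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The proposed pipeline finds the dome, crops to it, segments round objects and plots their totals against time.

The cropping step must go. These cultures produce organoids outside the dome from roughly two weeks onward, sometimes later, so cropping deletes the growth being measured. Cells inside often condense into a dense cluster, which software could mistake for one giant organoid.

Acquire wall-to-wall 4× images spanning the floor and dome depth, and use the original dome outline only to label position. Apply one size threshold, exclude aggregates present at plating, and plot outside organoids, inside organoids and clusters separately. Feed gently from a clear spot, and collect both organoids and clusters from the entire well at harvest.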